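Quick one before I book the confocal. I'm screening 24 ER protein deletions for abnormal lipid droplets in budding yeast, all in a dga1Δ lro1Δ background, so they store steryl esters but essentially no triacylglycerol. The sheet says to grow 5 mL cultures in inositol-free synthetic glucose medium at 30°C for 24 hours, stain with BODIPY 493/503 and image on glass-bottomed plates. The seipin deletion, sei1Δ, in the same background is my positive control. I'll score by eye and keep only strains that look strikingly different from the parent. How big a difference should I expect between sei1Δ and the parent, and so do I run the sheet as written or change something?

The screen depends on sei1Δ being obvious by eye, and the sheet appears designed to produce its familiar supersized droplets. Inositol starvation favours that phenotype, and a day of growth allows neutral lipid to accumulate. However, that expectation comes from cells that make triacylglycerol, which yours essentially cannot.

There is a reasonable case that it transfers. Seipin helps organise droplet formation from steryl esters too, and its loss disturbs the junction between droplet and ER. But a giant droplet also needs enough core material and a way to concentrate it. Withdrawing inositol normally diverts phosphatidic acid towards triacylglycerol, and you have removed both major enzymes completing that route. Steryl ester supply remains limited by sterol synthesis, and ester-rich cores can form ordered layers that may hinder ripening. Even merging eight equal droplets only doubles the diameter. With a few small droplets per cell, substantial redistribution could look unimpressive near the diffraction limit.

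What if the same cells held more steryl ester? There would be more material to distribute badly, and a defect might become visible without restoring triacylglycerol. It is therefore worth asking whether the sheet's growth conditions, probably chosen for ordinary yeast, leave this background unnecessarily short of lipid.

Temperature turns out to be the convenient adjustment, although only trying it could have established that. The ordered cores might suggest warming, but they do not predict what it does to storage. After a day at 37°C, these strains generally contain more ester and more droplets, and sei1Δ shows conspicuous tiny and oversized populations. Whether this comes from ester quantity or accompanying membrane changes remains uncertain. The benefit is known for the seipin complex, so it is a reasonable basis for your screen without being a guarantee for every gene.

Expect sei1Δ to look only mildly different under the current sheet, which risks false negatives. Grow all strains for 24 hours at 37°C, then stain and score as planned. Trust a negative only if the warmed sei1Δ control is strikingly different from its parent.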